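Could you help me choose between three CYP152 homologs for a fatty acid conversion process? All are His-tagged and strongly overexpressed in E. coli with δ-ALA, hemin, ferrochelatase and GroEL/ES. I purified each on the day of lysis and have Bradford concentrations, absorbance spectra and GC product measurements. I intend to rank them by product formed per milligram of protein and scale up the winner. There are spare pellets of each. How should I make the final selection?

Ranking per milligram treats every molecule as a catalyst, yet about half may lack heme despite your supplements. Your winner could simply be the best loaded.

Lyse the spare pellets, clarify, and incubate for 16 hours with 0.02 mg hemin per mg total protein. Then centrifuge, purify and desalt. Much of the empty enzyme should fill, giving roughly 1.5-fold more holoenzyme. Because occupancy plateaus around 75%, measure heme by pyridine hemochromagen and rank by turnover per heme. Whether treatment changes that turnover is unknown, so measure it in your existing preparations too.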